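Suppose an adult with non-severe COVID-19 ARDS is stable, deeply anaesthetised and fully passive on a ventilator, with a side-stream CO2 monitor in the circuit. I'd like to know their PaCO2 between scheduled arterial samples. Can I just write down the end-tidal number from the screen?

No, dead space leaves that number roughly 10 mm Hg short on average. If their circulation tolerates apnoea, choose 10 breaths per minute at I:E 1:2, hold inspiration for 10 seconds, and read where the first 4-second exhalation ends. Restore your settings afterwards. The whole average shortfall goes, and you get about 1–2 mm Hg more than the pre-hold PaCO2, though dead space may well remain. Write down that value, but get a blood gas if they worsen or if an 8 mm Hg error either way would change your treatment.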